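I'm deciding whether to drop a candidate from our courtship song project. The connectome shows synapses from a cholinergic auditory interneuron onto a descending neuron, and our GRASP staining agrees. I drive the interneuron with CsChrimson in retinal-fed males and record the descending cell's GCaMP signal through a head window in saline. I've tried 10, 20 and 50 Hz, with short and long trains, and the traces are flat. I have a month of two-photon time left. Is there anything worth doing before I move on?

Keep the candidate until you have tested it with inhibition blocked. In a living brain, inhibition can cancel the entire calcium response to a real input, and every frequency you tried could have failed for that same reason. Steps 2 and 3 matter most.

1. Get a drug-free reference in carbogenated saline. Image the dendrites at the GRASP site and deliver four 5 s trains, 20 s apart, of 10 ms red pulses at 40 Hz. Treat axons separately, as they can be inconclusive when dendrites respond.

2. Apply 150 µM picrotoxin with 50 µM CGP54626 for 15 minutes, then repeat the trains without washing out. Together these block GABA-A receptors, glutamate-gated chloride channels and GABA-B receptors. Also test 300 µM picrotoxin with the same CGP54626 dose, which may enlarge the response. The recipe rests on one connection, so see which dose suits yours.

3. Put males lacking retinal or the CsChrimson driver through identical baths. The drugs provoke spontaneous transients even in unconnected cells, so count only activity that follows the light and is absent from these controls.

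4. Match mating history across groups, and check stimulation in a known target if you have one. Save tetrodotoxin and excitatory antagonists until there is a response to challenge.

5. Compute ΔF/F = (F − F0)/F0, with F0 averaged from 10 s to 0.2 s before onset. Integrate from onset through 1 s past offset, relative to the last second before stimulation.

6. Average within each male, collect about 10-20 males per group, and run Holm-corrected Mann-Whitney tests.

A response that emerges under the drugs supports a pathway suppressed in your preparation, and should be presented with the flat saline traces. It would not show that the link is monosynaptic or gated by courtship state. If nothing emerges, list the candidate as unresolved.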